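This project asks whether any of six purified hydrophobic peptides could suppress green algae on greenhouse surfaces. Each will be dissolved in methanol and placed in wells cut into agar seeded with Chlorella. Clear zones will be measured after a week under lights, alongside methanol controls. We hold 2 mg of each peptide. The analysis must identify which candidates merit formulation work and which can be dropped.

A ranking based on one heavy loading could discard the best candidate. Rather than leveling off, a hydrophobic peptide's zone can disappear at ten times its best dose. Evidence for this is slim and does not cover algae, so our plates must settle it.

We will test 0.05, 0.5, 5, 50 and 100 µg at constant volume, then locate both activity limits with twofold steps. Plots will retain every blank, and no saturating curve will be fitted through a decline. Selection will use each peptide's best dose and active range, with rejection requiring the complete series.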